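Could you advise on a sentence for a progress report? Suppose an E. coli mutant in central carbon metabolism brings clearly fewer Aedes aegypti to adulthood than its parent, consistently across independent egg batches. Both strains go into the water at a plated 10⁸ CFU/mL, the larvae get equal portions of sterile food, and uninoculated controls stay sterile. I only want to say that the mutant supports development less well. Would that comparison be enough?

Yes, it would. Dense inocula cause trouble when a mutant looks normal and someone concludes that its pathway is unnecessary. E. coli β-oxidation knockouts are the known case: they equal wild type at around 10⁸ CFU/mL and fall behind when started from few cells. Had your strain matched its parent, you would need a low-dose comparison before interpreting the match.

In your scenario, though, the mutant already falls short at the heavy dose. The defect is in plain view, and its existence is all you are claiming. Some defects do show at that density, as happens with bacteria that cannot divide.

Analyze the experiment in the ordinary way. Give the proportion reaching adulthood for each strain, estimate the difference with a confidence interval that accounts for egg batch, and describe deaths, stalled larvae and timing. State the dose and diet. Leave the cause open, since adult numbers cannot separate weak colonization from weak metabolic support.

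Write that the mutant supports development less well under these conditions, and send the report without adding a dilute arm.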